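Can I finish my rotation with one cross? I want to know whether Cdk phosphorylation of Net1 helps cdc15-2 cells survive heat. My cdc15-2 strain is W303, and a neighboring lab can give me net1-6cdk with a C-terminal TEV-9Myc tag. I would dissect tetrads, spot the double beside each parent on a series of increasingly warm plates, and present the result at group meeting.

You could end up reporting enhancement for substitutions that actually suppress. Untagged net1-6cdk suppresses cdc15-2 in W303, although the tagged version is briefly reported to worsen it. The tag may be why, or the strains may differ in some hidden way.

Put only the substitutions into native NET1 in W303, for instance by delitto perfetto, then sequence and cross. Spot that double beside the singles and the tagged double, all in W303, at temperatures that can reveal rescue or worsening. Present the untagged result as your answer.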